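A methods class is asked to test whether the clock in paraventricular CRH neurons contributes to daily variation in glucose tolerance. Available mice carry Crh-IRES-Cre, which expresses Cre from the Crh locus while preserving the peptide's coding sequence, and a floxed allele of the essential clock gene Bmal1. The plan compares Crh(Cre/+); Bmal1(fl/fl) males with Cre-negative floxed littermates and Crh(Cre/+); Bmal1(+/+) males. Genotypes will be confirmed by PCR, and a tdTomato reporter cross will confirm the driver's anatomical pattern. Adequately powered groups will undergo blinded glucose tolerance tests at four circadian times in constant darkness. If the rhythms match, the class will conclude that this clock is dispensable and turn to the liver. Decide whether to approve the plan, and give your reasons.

The class wants to draw its conclusion from matching rhythms, so I need to know what else could make them match. I will start with the allele. Cre is made wherever Crh is transcribed, and the insertion could alter peptide output even with the coding sequence intact. The Cre-positive, wild-type Bmal1 males cover that, and the floxed littermates cover the loxP sites. Deletion in CRH cells outside the hypothalamus would complicate a positive result, but it would hide a real effect only through a fairly lucky cancellation.

Next, Cre has to excise both copies of Bmal1 in each paraventricular CRH neuron. What shows that it has? Routine PCR on an ear or tail sample tells me which alleles the mouse inherited. The tdTomato cross tells me that Cre once removed a single stop cassette at a different locus. I know that the common Rosa26 tdTomato reporters recombine unusually easily, so a neuron can be bright red while keeping one or both Bmal1 copies. One copy is generally enough to run a clock.

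If many neurons escape in this way, they could keep driving rhythmic ACTH and corticosterone release, and the glucose curves would look normal. Blinding, adequate power and four circadian times would then yield a precise comparison among three groups that all still have the clock. I cannot say that deletion will be incomplete, but nothing in the plan would reveal it, and the class would leave for the liver on that basis.

Measuring Bmal1 in a tissue punch would not settle this, because neighboring neurons and glia express it too. I need to see the targeted cells themselves. The reporter should be bred into a few conditional mutants and Cre-positive controls, and BMAL1 staining scored in red paraventricular neurons near the protein's expected peak, with adjacent cells showing that the stain worked.

I am confident that this gap matters, so I would approve the glucose study only after that staining shows BMAL1 loss from the great majority of those neurons. Without it, matching rhythms cannot establish that their clock is dispensable.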